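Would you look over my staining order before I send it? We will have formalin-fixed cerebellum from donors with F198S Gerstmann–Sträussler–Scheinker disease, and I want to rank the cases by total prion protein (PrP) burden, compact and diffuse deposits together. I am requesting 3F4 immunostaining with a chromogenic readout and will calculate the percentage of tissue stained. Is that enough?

Yes, send the order. Trouble arises in this tissue when amyloid cores are the target: pFTAA and HS-84 miss them, and PrP-immunostained area greatly overstates their size. Your endpoint is total PrP, so an antibody that captures both cores and diffuse deposits is just what you need.

Pretreat with 88% formic acid for 15 minutes at room temperature and apply the mid-region antibody 3F4 at 1:500, with your normal controls. Keep thresholding consistent, divide positive area by tissue area, and rank the cases on that percentage.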